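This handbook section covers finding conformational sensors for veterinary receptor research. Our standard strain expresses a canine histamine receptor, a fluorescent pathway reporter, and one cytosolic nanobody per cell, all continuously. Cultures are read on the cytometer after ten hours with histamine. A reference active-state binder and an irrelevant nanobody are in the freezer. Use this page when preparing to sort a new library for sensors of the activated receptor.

Continuous coexpression lets a binder act on receptor trafficking, so it may brighten cells despite competing with G protein.

1. Titrate histamine with both nanobodies in the library vector, because binding site cannot predict direction.
2. Calculate background-subtracted reference-to-control ratios at zero and maximal histamine to separate basal from stimulated effects.
3. Collect dim cells if the reference inhibits. If it enhances, collect bright cells, retaining twofold gains.
4. Re-sort enhancers for baseline signal without histamine to remove constitutive activators.
5. Measure surface receptor, since evidence for chaperoning is only correlative.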